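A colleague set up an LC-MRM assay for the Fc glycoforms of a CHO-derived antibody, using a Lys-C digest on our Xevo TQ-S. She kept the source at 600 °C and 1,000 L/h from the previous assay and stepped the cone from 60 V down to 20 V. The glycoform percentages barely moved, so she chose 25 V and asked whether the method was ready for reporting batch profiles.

It is not ready yet. On this instrument, glycopeptides can shed sialic acid during spraying and drying, so a flat cone ramp can hide a steady loss. She should inject a pure sialylated glycopeptide and calculate F = D/(D + P), where P is its area and D is the coeluting area of the form lacking one sialic acid. She should then vary desolvation temperature, desolvation gas and the less influential capillary voltage together, in a factorial design around 400 °C, 400 L/h and 3 kV, and keep the settings that minimize F with adequate signal.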